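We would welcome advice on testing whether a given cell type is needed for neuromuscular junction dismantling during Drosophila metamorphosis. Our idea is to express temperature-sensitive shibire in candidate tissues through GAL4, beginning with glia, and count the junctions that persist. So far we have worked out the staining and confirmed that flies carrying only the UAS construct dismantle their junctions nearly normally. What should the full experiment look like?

Give each driver its own cross without shibire from the very first round. A driver stock can block dismantling by itself, and a UAS-only comparison assigns all of that block to shibire. With repo-GAL4, be prepared for half or more of junctions to persist, which could account for most of an apparent glial requirement.

Set up driver × UAS-shibire, driver × background strain and UAS-shibire × background strain simultaneously. When capacity is limited, test fewer tissues and retain all three crosses. Screen a second driver alone early as well. For glia, Gliotactin-GAL4 is a candidate whose baseline you would need to establish.

Grow the progeny at 18°C and transfer white prepupae to 29°C in parallel. Seven hours later, assess muscle 4 of segment A3. Record postsynaptic arrest where Dlg encloses boutons continuously without filopodia. Separately, record presynaptic arrest where HRP reveals at least two distinct, connected boutons, which can occur even in UAS-only animals.

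For each readout, use this formula:

Excess arrest = experimental proportion − max(driver-only proportion, UAS-only proportion).

Attach a confidence interval that allows for several junctions coming from one animal. The result measures added arrest and cannot tell you what fraction of dismantling the tissue performs, or whether it engulfs anything.

Information on baselines is sparse, and they may shift with stock and temperature, so rely on your own. One near zero clears the driver of this concern. A high one calls for backcrossing or a different driver, because extra animals cannot lift the ceiling on the difference.

Before concluding, obtain agreement from an independent, low-baseline driver and use developmental landmarks to rule out an overall slowdown. To see glial processes, look between 2 and 5 h, after which most have retracted. Include driver-only animals there too, since processes can remain at arrested junctions without any shibire.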